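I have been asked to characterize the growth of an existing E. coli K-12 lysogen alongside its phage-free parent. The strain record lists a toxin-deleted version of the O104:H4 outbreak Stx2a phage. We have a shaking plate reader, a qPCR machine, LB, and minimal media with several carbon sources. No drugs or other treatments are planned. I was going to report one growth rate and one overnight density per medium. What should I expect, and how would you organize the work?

Plan for the LB curves to overlap at first and then separate sharply. Lysogens of the outbreak phage can peak around entry into stationary phase and drop to roughly 10-30% of the parent's final OD, apparently because the prophage induces without treatment. A rate and an endpoint would make that lysis look like inefficient metabolism.

Your derivative probably does the same if its induction and lysis genes are intact, but that is untested, and the trigger is unknown.

1. Confirm the phage's identity. The forecast covers the outbreak phage and close relatives. Lysogens of 933W, another Stx2a phage, can release no detectable phage when uninduced. A recA-deficient host or different aeration could also change the outcome.

2. Run a pilot curve and measure uninduced phage release alongside it. Take the timing and depth of any decline from the curve, since a titer cannot tell you whether OD falls.

3. Record both strains for a full 24 hours in each medium, using independent cultures. Report doubling time, peak OD, final OD and fractional loss, 1 − final/peak.

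4. Save the exponential starter and the final whole culture for every medium. Do not pellet the samples, because that discards released phage. Run qPCR for a phage gene and a chromosomal reference.

5. Calculate ΔCt = Ct(phage) − Ct(reference), then ΔΔCt = ΔCt(final) − ΔCt(starter). The fold increase is 2^(−ΔΔCt). Treat it as semi-quantitative. A large rise together with falling OD supports induction.

6. Look for metabolic effects in the minimal media. If growth defects do not follow the copy increases across carbon sources, a separate metabolic cost is plausible. Where carried-over LB creates two growth phases, take the doubling time from the second.

7. Test surviving colonies for the prophage by PCR. Viable counts before, during and after the decline will also show whether cells are dying.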